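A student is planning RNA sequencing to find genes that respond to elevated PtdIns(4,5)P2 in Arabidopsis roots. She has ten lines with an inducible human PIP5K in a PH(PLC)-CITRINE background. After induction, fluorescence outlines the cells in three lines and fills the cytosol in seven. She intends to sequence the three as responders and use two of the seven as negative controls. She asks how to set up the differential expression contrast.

**1. Are her groups ready to be compared?**

No. This sensor can remain cytosolic in roots even when the kinase raises PtdIns(4,5)P2 enormously. Her negative controls could be her strongest accumulators, in which case the contrast would cancel out the very responses she wants.

**2. How should she assign the lines?**

She should measure lipids in all ten and the parent, induced and mock-treated, with at least three replicates. After ³²P labeling and thin-layer chromatography, she expresses PtdInsP2 and PtdInsP as fractions of total labeled phospholipid. Responders have parent-like mock levels and reproducible increases, beyond the parent's, in both PtdInsP2 and PtdInsP2/PtdInsP. She can then contrast their transcriptional response to induction with the parent's.

**3. What can imaging add, and what can she conclude?**

Departure of the PtdIns4P sensor PH(FAPP1) from the plasma membrane supports kinase activity, although it does not quantify the product. Because substrate falls as product rises, she cannot attribute expression changes to increased PtdIns(4,5)P2 alone.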